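A quick look at CD11b staining might suggest that some microglia have vanished from mice whose microglia developed without the actin regulator Arp2/3. Yet these brain immune cells are still there, a subset having lost much of their CD11b for unknown reasons.

Macrophage fluorescence can also deceive. After inflammatory stimulation, normal cells break open and cease contributing, so their oxidant production is understated relative to mutants that stay whole. The mechanisms differ, but in each case genotype decides which cells register.

**Exercise**

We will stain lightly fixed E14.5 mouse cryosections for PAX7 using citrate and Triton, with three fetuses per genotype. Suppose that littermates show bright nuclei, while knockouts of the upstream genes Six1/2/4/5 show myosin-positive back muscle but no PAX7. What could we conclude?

**Solution**

Genotype may govern detection here too, since the deleted genes regulate the marker. Mutant progenitors, probably poorer in PAX7, would go unrecorded like the ruptured macrophages while remaining in place like the microglia. Calling them absent would turn a reduction into a disappearance. We could say only that none were detected under these conditions.

This protocol is sensitive enough for littermates alone. Revealing the mutant's few progenitors takes acetone at −20°C for 10 minutes, with 10 minutes of air-drying before the block. Test it alone and after citrate, beside the original method, on adjacent mutant sections with no-primary controls. Then recount both genotypes using the treatment that best shows specific mutant nuclei.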